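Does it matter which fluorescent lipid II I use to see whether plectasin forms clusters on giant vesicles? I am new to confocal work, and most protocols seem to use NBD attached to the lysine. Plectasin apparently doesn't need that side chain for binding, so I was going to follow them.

It matters a great deal. Dispensable as the side chain looks, putting NBD on it leaves you with no visible plectasin clusters, and you would wrongly conclude that the peptide doesn't assemble. They do appear when NBD sits at the far end of the isoprenyl tail.

Have that version synthesised, include it at 0.4 mol% in DOPC vesicles, and compare 1 µM plectasin with no treatment. Then verify that the peptide itself assembles, using atomic force microscopy on membranes with and without 1% unlabelled lipid II.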